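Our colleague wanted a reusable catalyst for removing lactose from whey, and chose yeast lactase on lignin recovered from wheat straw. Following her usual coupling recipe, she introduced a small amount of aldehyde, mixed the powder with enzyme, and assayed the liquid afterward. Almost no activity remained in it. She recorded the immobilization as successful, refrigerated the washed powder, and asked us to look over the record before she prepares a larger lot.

An empty supernatant cannot show that the bound lactase works. Lignin adsorbs protein unaided, and light functionalization can leave far less activity, probably because exposed hydrophobic surface harms enzymes more than additional bonds do. Before scaling up, she should try about 1.5 mmol/g aldehyde or a hydrophilic polyethyleneimine coating. She should also offer enzyme to powder already reduced with borohydride, where substantial uptake would reveal background adsorption. Evidence across enzymes is thin, so she should compare old and new preparations at equal loading and contact time, choosing by activity per gram of washed solid.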